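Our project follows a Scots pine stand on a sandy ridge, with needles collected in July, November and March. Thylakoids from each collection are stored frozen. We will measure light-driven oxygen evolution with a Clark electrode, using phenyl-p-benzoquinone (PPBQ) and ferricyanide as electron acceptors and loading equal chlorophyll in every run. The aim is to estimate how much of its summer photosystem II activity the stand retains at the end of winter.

All assays will start at zero oxygen. Pine thylakoids consume oxygen in the light despite these acceptors, so air-saturated buffer could cut July traces short and reverse March traces, exaggerating the winter loss. Dark baselines cannot correct this.

We will bubble nitrogen through the buffer until the signal reads zero, add thylakoids in darkness, and continue bubbling until the oxygen introduced with them is gone, about 10 seconds. We will then stop the gas, seal without bubbles and promptly illuminate for 60 seconds. Collections will be compared by early linear slope and 60-second yield, both reported as net values.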